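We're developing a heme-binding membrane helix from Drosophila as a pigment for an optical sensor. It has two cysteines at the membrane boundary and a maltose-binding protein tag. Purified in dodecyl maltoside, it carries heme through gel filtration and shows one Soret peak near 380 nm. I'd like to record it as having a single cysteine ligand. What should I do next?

Purify it in fresh Triton X-100 before recording that assignment, with 1% to dissolve the membranes and 0.1% in later buffers. Repeat your maltoside preparation from the same batch, and blank each appropriately. Detergent can break one iron–cysteine bond while the heme stays aboard, which gel filtration would miss. If Triton reveals peaks near 370 and 450 nm, suspect two thiolates, test your cysteine mutants there, and document both spectra. Support for this behavior is slim and Triton won't suit everything, so let your own comparison decide.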